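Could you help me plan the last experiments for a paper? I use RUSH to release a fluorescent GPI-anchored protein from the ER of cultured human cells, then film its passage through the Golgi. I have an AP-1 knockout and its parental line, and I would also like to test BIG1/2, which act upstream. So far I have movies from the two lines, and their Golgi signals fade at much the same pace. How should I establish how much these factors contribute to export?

Your matching curves leave the question open. When sorting fails, microtubule-dependent tubules can carry cargo away, apparently unsorted, and Golgi fluorescence falls anyway. You need to measure exit with that route closed.

1. Image both lines with and without 10 µM nocodazole, added four hours before release and kept on throughout. Confirm that the Golgi disperses into stacks and that parental cells still export.
2. For BIG1/2, use cells carrying GBF1-M832L so that brefeldin A does not collapse the Golgi. Add 10 µM brefeldin A at release or five minutes later, with cycloheximide, under both microtubule conditions. Include vehicle controls and a brefeldin A washout at 60 minutes, which should restart export.
3. Record for two hours, masking every stack with a Golgi marker. Measure arrival separately, since late delivery can resemble slow departure.
4. Fit F(t) = A·exp(−t/τ) + C from the peak, or from the post-washout peak. Where nothing declines, report the fraction retained.
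5. Calculate τ(perturbed)/τ(control) for each microtubule condition across independent experiments. A larger ratio in nocodazole suggests a bypass.
6. With microtubules intact, look for excess cargo tubules. Co-release VSVG, which normally travels separately. Shared tubules suggest failed sorting even at normal speed.
7. Locate retained cargo using Rab11 and high-resolution imaging, because attached recycling endosomes can fall inside your mask. BIG1/2 inhibition holds cargo in the trans-Golgi network, while AP-1 loss appears to impair endosome detachment.
8. Corroborate the drug by BIG1/2 knockdown, expecting a delay rather than a block.

In the paper, describe any nocodazole defect as a role in microtubule-independent export. The treatment is nonphysiological and cannot give the factor's share of normal traffic. The evidence comes mainly from HeLa cells, and that for mixing is thin, so score tubules across many of your own cells.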